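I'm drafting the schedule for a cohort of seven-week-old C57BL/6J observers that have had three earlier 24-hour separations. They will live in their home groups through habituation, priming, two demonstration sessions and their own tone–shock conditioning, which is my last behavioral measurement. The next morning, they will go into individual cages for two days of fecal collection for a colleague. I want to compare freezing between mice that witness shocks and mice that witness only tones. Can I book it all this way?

The individual cages come after my last freezing measurement, and that settles it. Two days alone would matter if they ran from the day before habituation up to the test. Young C57BL/6J observers with earlier day-long isolations then freeze less, mainly during their own conditioning, and I could mistake that for weak learning.

My mice have the age, strain and history, but they will be with their cagemates before and between every session. Whether isolation acts on the boost from witnessing distress or on freezing more broadly, it cannot alter behavior I have already recorded. The earlier separations are shared by both groups, and observers with that history still show enhanced freezing when group housed.

So I need no extra housing arm. I'll randomize cages to witness shocks or tones, keep the conditioning shock low enough to avoid a ceiling, and score the videos blind. I'll analyze the initial tone responses separately from the trials after shocks start, and compare the groups as usual. I'm booking the schedule as drafted, including the collection cages.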